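A palmitate-linked phosphorothioate oligonucleotide in plasma elutes at 60–80 kDa, just where albumin does. Yet I read that the peak can remain when albumin is absent, possibly because scarcer proteins of that size grip the backbone. The general point I take is that a size window admits everything that fits, however familiar its best-known occupant.

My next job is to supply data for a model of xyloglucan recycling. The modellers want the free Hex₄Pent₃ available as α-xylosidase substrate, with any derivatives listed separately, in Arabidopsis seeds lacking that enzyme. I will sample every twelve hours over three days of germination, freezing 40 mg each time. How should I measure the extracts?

My habit would be positive-mode MALDI, where m/z 1101 is just such a window. Its familiar occupant is the potassium adduct, 16 Da above the sodium adduct. The sodium adduct of an oxidized form fits as well. If I credited everything to the parent sugar, the model would get an inflated pool and lose a whole branch.

Unlike the alternative plasma carrier, this second occupant is established: these germinating seeds can contain substantial oxidized oligosaccharide, although why is unknown. So I will extract in 70% ethanol without glycanase, centrifuge, dry the supernatant and redissolve it in water for high-resolution negative-mode LC-MS/MS. I will trace 1061.341 and its partner 15.995 Da higher, checking that the partner sheds 136 Da rather than 120. An unmodified standard processed alongside should reveal oxidation during handling. Because the two forms may ionize unequally, I will give no molar ratio without standards, and will report two time courses, each relative to sucrose only if sucrose holds steady.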